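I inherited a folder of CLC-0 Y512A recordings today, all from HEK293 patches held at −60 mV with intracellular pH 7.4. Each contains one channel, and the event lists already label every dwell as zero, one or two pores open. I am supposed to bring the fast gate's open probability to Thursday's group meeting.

Normally I would cut the obvious gaps and average the rest, but that would underestimate open probability. Y512A still inactivates frequently here, and slow closures under 200 ms hide among the fast ones. I will plot cumulative zero-current dwells semilogarithmically, fit the initial line for τ₀, and discard every zero-current event beyond 5τ₀, roughly 50 ms. Its transitions go too, and its duration leaves my total. The remaining times at each level give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). On Thursday I will also suggest switching to the much cleaner C212S.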